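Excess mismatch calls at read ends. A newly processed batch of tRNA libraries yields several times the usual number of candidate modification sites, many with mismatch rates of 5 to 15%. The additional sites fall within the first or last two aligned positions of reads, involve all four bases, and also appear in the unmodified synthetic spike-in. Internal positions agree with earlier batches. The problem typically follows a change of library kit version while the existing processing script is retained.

The likeliest cause is that the new kit leaves extra bases on the reads that the old script does not remove. These may be randomized adapter bases, part of a UMI, or nucleotides added during tailing or reverse transcription. When only one or two remain, the aligner often accepts them as mismatches. Their presence in the unmodified spike-in shows that the calls are artifacts, and the libraries can almost certainly be rescued by reprocessing.

Compare the read layouts in the two kit manuals, then inspect about twenty raw spike-in reads against the known sequence. A fixed number of extra bases points to a changed layout. Update the adapter sequence, extract any UMI, and remove the remaining extras from the appropriate end. Cutadapt applies fixed cuts before adapter removal, so bases next to the 3' adapter need a second pass.

If the number of extra bases varies, suspect nontemplated addition or short adapter remnants. Use local alignment so that they can be soft clipped. If lengths are correct but the terminal bases are wrong, mispriming or poor end quality is more likely, and masking is the simplest remedy. Check also that the reference includes the 3' CCA and, where appropriate, the extra 5' G of histidine tRNA.

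As a fallback in any of these cases, exclude the first and last three aligned bases of each read from both mismatch and coverage counts. Mask by position in the read, since truncated reads end throughout the tRNA. This can weaken real signals where reverse transcriptase stops, so check known sites such as m1G37 and m1A58, and count stops separately. Raising the mismatch threshold would sacrifice real partial modifications.

Test the correction on one library first. The spike-in should return to background while internal sites hold steady. Then rerun the batch, apply the same masking to any batches being compared, and record the kit version alongside the trimming settings.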